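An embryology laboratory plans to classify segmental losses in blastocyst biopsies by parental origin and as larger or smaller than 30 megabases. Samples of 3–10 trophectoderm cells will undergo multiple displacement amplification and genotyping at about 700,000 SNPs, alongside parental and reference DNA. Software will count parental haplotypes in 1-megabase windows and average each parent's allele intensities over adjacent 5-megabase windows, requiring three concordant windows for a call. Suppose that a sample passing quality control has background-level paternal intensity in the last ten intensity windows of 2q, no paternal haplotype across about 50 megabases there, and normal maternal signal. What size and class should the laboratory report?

The laboratory should report a terminal loss of about 50 megabases from the paternal copy of 2q, in the class larger than 30 megabases.

Ten adjacent 5-megabase windows span 50 megabases, well beyond the three windows required for a call, and the haplotype counts give the same extent. Background paternal intensity and an absent paternal haplotype identify which parent's segment is missing. Normal maternal signal indicates one retained maternal copy, whereas replacement by a second maternal copy would raise that signal.

Multiple displacement amplification from a few cells does cause allele dropout, but this is patchy and affects either parent's alleles. A region this size contains roughly 10,000 array SNPs, and dropout would not plausibly erase the paternal allele at every informative one while sparing the maternal alleles in a sample that passed quality control. The breakpoint is uncertain by roughly one intensity window, or 5 megabases, which is far less than the 20-megabase margin above the size threshold.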